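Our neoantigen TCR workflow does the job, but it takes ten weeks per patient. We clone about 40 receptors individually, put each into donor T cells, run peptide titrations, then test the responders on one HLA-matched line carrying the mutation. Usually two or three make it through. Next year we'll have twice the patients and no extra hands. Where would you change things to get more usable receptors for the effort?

I'd test recognition of processed antigen first, and move that screen out of donor T cells. Put all 40 receptors into TCR-knockout, CD8-positive Jurkat NFAT reporters by 96-well mRNA electroporation. Test against the mutant line, an unrelated HLA-matched line overexpressing the full-length mutant antigen, wild-type controls and peptide-pulsed targets, then take only the best six or so into donor cells for titration and killing. Ordering synthesized constructs removes most of the cloning.

To raise the yield, confirm that both lines express the mutation and HLA, and include IFN-γ-pretreated targets, since one poorly presenting line can discard good receptors. Count a miss only on a target that activates another receptor against the same epitope without pulsing. Rescued receptors still need to recognize natural antigen levels, ideally on the patient's tumor. If you have single-cell tumor data, prioritize expanded clones expressing CXCL13 and CD39.

Before switching, rerun one finished patient's panel to check that the reporter recovers your known winners.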